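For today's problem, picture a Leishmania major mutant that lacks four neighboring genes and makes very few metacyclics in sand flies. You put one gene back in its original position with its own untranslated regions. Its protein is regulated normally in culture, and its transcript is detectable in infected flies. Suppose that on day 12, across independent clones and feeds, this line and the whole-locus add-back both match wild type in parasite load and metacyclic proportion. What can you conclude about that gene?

Counts like these come from feeding each line to a separate group of flies, dissecting the midguts and measuring individual parasites. We call a cell metacyclic when its body measures less than 14 μm and its flagellum is at least twice as long as its body. The deletion tells us whether the region is needed, and the add-back asks how much of it we must return.

Interpretation gets difficult when an add-back fails. In L. major, a restored gene can give normal protein in culture and transcript in the insect, yet no detectable protein in gut parasites. Anyone who wants to turn a failed rescue into a claim of insufficiency must therefore look for the protein in those cells.

Our line, however, makes metacyclics as well as wild type does. We have no failure to explain, and the restored development is itself the evidence we need. So we take the usual steps.

First, calculate the metacyclic proportion for each fly by dividing the number of metacyclics by the number of parasites scored. Summarize by clone and feed, so that many cells from one gut are not mistaken for independent replicates.

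Second, compare the deletion with wild type. That gives the size of the defect.

Third, compare the single-gene line with the deletion. That gives the improvement from returning the gene, and agreement between independent clones argues against a quirk of one transfectant.

Fourth, set the single-gene line beside wild type and the whole-locus add-back. Here the proportions match at similar parasite loads, so the rescue is complete for the trait we measured.

Finally, state the result in terms of that trait. This gene is sufficient to restore day 12 metacyclic production in sand flies in the absence of the other three.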